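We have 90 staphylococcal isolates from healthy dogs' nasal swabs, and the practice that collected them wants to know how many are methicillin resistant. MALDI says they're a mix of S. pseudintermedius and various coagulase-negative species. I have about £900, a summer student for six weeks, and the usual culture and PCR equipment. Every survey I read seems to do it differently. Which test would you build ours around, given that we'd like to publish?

I'd build it around mecA PCR on all 90. It is the accepted reference across these species, whereas disc methods depend on the species, which is partly why surveys differ.

- Run a published assay on boiled lysates from pure cultures, with a 16S internal control, positive and negative strains, and water and extraction blanks. Sequence a couple of products to check the assay's specificity.
- Add disc diffusion, since reviewers will expect a phenotype. Use Mueller-Hinton agar, a 0.5 McFarland inoculum and 35 °C. S. pseudintermedius needs oxacillin 1 µg because cefoxitin misses resistance, while cefoxitin 30 µg suits most coagulase-negative species. Put both on each plate and follow one current standard for breakpoints and incubation times.
- Repeat any disagreements from a single colony, then test resistant, mecA-negative isolates for mecC. Report clearly mecA-positive isolates as resistant even if the disc reads susceptible. A faint band in a susceptible isolate may be trace DNA, even after restreaking, so count it only if qPCR shows about one copy per genome or genome sequencing finds the gene.

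Allow roughly £300 for PCR, £250 for plates and discs, and the rest for controls and repeats. The student should manage it in four weeks. Spend anything left on testing the resistant isolates against drugs the practice prescribes.

Report results by species and per dog, with confidence intervals, as resistance is common in coagulase-negative species and a pooled figure could alarm the practice unnecessarily. Ask now for the total number of dogs swabbed, their recent antibiotic use, and the consent records.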